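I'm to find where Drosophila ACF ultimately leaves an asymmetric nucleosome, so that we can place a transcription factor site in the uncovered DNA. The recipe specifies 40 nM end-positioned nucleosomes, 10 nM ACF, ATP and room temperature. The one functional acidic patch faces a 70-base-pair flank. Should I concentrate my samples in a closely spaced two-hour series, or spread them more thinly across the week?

The first option gives a better-defined curve, but it assumes that a damaged substrate with little enzyme finishes as promptly as a healthy one. A slow process and a stopped one look alike through a narrow window, however many points I put in it. Microbiologists meet this when the clear zone around an antibiotic disk seems empty overnight, yet holds colonies at 40 hours.

My misleading overnight plate would be a steady centered band. ACF pushes toward the intact patch, so this octamer should carry on past the middle. With one enzyme per four nucleosomes, that leg takes overnight to days, probably because enzyme pairs are scarce and sliding slows near the end. I could mistake the intermediate for the product and put our site in DNA that eventually gets covered.

So I'll use the week: 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours, with a no-ATP tube throughout. I'll also run 100 nM ACF to preview the destination, and map positions by histone-DNA cross-linking, since gel mobility can't distinguish the ends. I'll choose the site only once well-separated late samples agree with each other and with that excess-enzyme reaction.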